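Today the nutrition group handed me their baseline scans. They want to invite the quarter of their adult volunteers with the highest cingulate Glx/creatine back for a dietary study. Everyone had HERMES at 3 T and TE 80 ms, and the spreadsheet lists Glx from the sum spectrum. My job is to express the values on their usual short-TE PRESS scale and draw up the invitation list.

Selection depends on rank, which rescaling cannot change. Despite keeping every transient without subtraction, sum Glx usually has a larger between-person SD/mean than GABA difference-spectrum Glx and can follow linewidth. I might partly be selecting on shim quality. Neither estimate reliably matches PRESS rankings, so I will request same-voxel PRESS for screening. Failing that, I can offer only an exploratory list from the difference spectrum. Since labs disagree, I will check both spreads and linewidth correlations here, and require a consistency intraclass correlation with PRESS above about 0.75 before substituting.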